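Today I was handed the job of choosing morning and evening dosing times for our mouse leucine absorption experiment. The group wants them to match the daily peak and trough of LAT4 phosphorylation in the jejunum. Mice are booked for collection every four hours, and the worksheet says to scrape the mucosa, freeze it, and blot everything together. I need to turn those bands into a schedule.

The word "scrape" stops me. Scraping probably exposes LAT4 to digestive proteases, and degraded bands cannot locate a peak. I will wash the opened gut three times, rotate pieces for 30 minutes in calcium- and magnesium-free PBS with 2 mM EDTA, shake the villi into fresh PBS, and pellet them before lysis. Everything stays at 0–4°C with protease and phosphatase inhibitors. Daily phosphorylation changes remain detectable despite the delay, although any drift is unquantified, so I will keep handling times equal. First I will confirm full-length LAT4 in a spare mouse.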